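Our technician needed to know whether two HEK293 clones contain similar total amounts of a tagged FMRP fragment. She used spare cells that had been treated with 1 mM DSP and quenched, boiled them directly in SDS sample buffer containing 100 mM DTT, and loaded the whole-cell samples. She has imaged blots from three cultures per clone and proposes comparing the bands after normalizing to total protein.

These bands come from whole cells whose proteins were denatured and whose DSP links were cleaved by DTT. Millimolar DSP becomes a concern when FMRP is extracted in mild detergent and spun, because crosslinked assemblies can be discarded with the pellet. That workflow may need doses near 10 µM. Here she reversed the crosslinks and discarded no fraction, so that route of loss is absent. Her analysis is appropriate. She should confirm that the signals are in the linear range, divide each by its lane's total protein, and compare the clones as proposed.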